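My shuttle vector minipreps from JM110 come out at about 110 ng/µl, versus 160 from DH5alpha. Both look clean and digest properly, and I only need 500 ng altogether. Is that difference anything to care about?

No, that's normal. JM110 often yields somewhat less than DH5alpha, and your preps are clean and digest properly. About 4.5 µl of the JM110 prep gives you your 500 ng, so carry on.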